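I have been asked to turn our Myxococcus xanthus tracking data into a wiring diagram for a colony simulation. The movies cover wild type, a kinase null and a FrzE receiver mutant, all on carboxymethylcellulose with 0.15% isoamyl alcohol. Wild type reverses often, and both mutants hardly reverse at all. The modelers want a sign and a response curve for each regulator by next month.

The whole simulation depends on the sign I give that receiver, and this dose cannot supply it. I could easily draw an activator. Yet losing a brake under strong stimulation can also stop reversals, probably through excess signal. A model with the wrong sign would predict too few reversals under weak stimulation.

I need all three strains titrated from zero through the wild-type plateau, with close spacing near 0.075%. If the mutant starts above wild type and then drops below it, I will locate that crossover and avoid a saturating fit.

The deciding experiment is to delete the amplifier FrzZ from the receiver mutant. If high-dose reversals recover toward the FrzZ single mutant's level, the signal was excessive, since weakening an inadequate signal should rescue nothing. Pairing the receiver mutation with hyperactive FrzCD, without alcohol, will address toxicity.

I will image every 15 seconds for at least 10 minutes per cell and divide FrzS-confirmed reversals by tracked time. Any falling curve goes to the modelers as empirical, because the mechanism is unresolved.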